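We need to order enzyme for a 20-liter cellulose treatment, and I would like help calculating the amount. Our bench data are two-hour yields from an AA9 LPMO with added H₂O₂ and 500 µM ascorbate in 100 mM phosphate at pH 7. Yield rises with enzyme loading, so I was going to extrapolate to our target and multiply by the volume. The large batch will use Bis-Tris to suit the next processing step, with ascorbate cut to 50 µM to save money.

Hold the order until you know what limited those yields. Phosphate makes some LPMOs inactivate early, so your bench figures could lead you to buy too much. It can also slow copper reduction roughly tenfold, which abundant ascorbate may conceal. Neither effect can be removed with a fixed factor, and the evidence covers too few enzymes to predict yours.

1. Match phosphate, Bis-Tris and a MOPS reference for pH and temperature.

2. For a quick screen, add 0–500 mM phosphate to MOPS with 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM H₂O₂, reading initial slopes at 469 nm. This flags sensitivity but cannot set a cellulose dose.

3. Put most effort into full progress curves on your actual cellulose in all three buffers. Begin near 100 µM ascorbate and 50–100 µM H₂O₂, using an electrode or rapid quenching. Dilute the enzyme enough to resolve the start, and record initial turnover per enzyme, v, separately from total turnover.

4. Add fresh enzyme wherever consumption stops with peroxide left. A restart points to inactivation.

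5. Vary ascorbate over 25–800 µM, including your planned 50 µM, and vary cellulose independently. Buffer differences that grow as either drops suggest that re-reduction is limiting. Distrust extra yield at high ascorbate, because released copper can make additional peroxide.

6. If anaerobic stopped-flow fluorescence is available, obtain k_red from the slope of observed rate constant against ascorbate concentration. You want k_red × [ascorbate] well above v/n, taking n as about twenty cleavages per reduction.

7. Using values from Bis-Tris under process conditions, calculate two lower bounds on moles of enzyme. One is target moles of cleavages divided by lifetime turnovers per enzyme. The other is that target divided by (v × process time).

Take the larger amount and confirm it in a small batch with your intended peroxide dosing before ordering.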